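Read hastily, a miniature potential at a hyperexcitable fly synapse passes for the response to one vesicle of transmitter. It probably often reflects several released together, so dividing a stimulated response by the average miniature gives too few vesicles.

Spotters surveying fish probably lump distant schools into one sighting while logging nearby ones separately. Sightings then dwindle with distance although no extra fish are missed. In both cases, a change in grouping looks like a change in number.

**Exercise**

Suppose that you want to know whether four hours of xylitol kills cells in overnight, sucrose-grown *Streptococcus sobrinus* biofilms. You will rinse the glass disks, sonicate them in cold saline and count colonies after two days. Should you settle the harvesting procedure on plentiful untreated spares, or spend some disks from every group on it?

**Solution**

The comparison assumes that each counted object holds equally many individuals in every group. Wherever grouping increases, such a count falls. A colony, like a sighting or a miniature potential, may represent one individual or many, so a biofilm made harder to break up would seem to have been killed.

In the related *S. mutans*, xylitol or caffeine can make established biofilms resist sonication within four hours, apparently by inducing a surface lectin that binds cells to the matrix. Routines that disperse controls then leave large aggregates. For *S. sobrinus* this is a suspicion to test, so use disks from every group.

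Try 4, 8, 12 and 16 ten-second cycles, inspecting at least three microscope fields per sample. Apply to all groups the shortest routine that disperses the toughest, after confirming that it doesn't reduce control viability.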